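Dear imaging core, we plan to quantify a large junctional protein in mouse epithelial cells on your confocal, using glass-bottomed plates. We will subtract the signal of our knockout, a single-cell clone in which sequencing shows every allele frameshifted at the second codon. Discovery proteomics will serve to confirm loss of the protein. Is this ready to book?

Contaminating unedited cells would be the usual concern, but your sequenced clone answers that. We are less sure about using something merely inactivated as zero, because a sensitive readout registers whatever slips through. Yeast carrying a potent enzyme can grow poorly even while its gene is repressed, probably because a little is still made. Any protein in your clone would similarly contaminate the baseline, making every sample read low.

Please hold the booking. Frameshifts this early can leave up to roughly 10% of normal protein, probably through a downstream start, while discovery proteomics finds no peptides. Make an independent gene deletion, verify the locus and loss of transcript, and bring it stained together with your clone and wild type. If the clone is brighter, subtract the deletion instead. Meanwhile, subtract only a no-primary control and call the clone's remaining signal possible residual protein.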